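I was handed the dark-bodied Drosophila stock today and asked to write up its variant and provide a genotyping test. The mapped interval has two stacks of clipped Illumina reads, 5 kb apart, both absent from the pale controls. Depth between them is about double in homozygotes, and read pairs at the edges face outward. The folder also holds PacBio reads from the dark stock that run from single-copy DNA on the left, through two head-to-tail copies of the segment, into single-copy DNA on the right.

Most people would first take the two stacks as the ends of a tandem duplication, and I should decide whether anything prevents me from doing the same. That reading can fail when a stock carries sequence the reference lacks. Its reads can land on a short repeat at an intact location, leaving a stack just as tidy and just as specific to carriers. With Illumina data alone, I would want sequence across each site.

But I already have it. The PacBio reads contain the whole allele and are fixed in unique DNA at both ends. The join between the copies explains both stacks, so I will make the usual call without rebuilding the reference.

First, I will make a consensus from the spanning reads and align it to the reference to get the limits of the repeated unit.

Second, I will refine the central junction with the split Illumina reads, noting any shared or added bases, and record a tandem duplication against the current assembly.

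Third, I will check what the unit contains. A complete gene, a few exons and an enhancer would each suggest different follow-up experiments.

Fourth, I will design outward-facing primers near the two ends of the unit. They will converge across the new junction and give a short product only when the duplication is present. A control amplicon in the same tube will distinguish a noncarrier from a failed reaction.

Fifth, I need dosage, because that band will not separate heterozygotes from homozygotes. Normalised depth or digital PCR will do. For an autosomal segment, I expect two, three and four copies across the three genotypes.

Last, I will score a segregating cross and compare copy number with body colour. My write-up can present the structure as established, while describing its effect on pigment as a hypothesis that awaits a functional test.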